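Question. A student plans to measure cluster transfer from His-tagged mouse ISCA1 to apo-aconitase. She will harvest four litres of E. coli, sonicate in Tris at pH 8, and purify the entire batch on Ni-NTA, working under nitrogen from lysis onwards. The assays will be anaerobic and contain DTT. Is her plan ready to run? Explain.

Model answer. The whole batch depends on an environment assumed to be protective. Conditions that shield a cofactor need not keep its protein soluble.

Here, ISCA1 can precipitate during anaerobic purification, unlike its paralog ISCA2, leaving her without a donor. In air it can retain a nearly full, transferable [2Fe–2S] cluster. This is unexplained and laboratories' results vary, so she should check first.

She should purify half a pellet in cold air and half under nitrogen, with identical buffers. Since oxygen can alter a cluster without removing it, she must compare UV-visible spectra before yields. Different spectra favour nitrogen. Matching spectra let her choose by recovery of soluble, loaded protein. Success in air alone calls for an independent check of cluster type, such as whole-cell Mössbauer spectroscopy. Whichever purification she adopts, the transfer assays remain anaerobic, with DTT.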